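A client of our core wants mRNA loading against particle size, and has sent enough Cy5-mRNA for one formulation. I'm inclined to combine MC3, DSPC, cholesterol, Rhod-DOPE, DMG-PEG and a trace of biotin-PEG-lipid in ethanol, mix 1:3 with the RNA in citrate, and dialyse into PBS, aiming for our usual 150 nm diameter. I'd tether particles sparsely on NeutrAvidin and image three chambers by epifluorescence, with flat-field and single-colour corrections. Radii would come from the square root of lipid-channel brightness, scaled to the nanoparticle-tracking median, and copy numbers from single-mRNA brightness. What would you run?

The step I would question is turning brightness into radius. The square root suits liposomes, where the dye sits in a shell and its amount follows surface area. MC3 particles have lipid-filled interiors, and Rhod-DOPE may occupy the surface, the interior or both. If brightness follows volume, a particle twice the median radius would appear about 2.8 times as large, and loading that truly rises with radius cubed would appear to rise with radius squared. The client could wrongly conclude that large particles carry RNA less densely. Scaling to the tracking median fixes the centre of the distribution but leaves that distortion intact. I cannot predict the dye's distribution well enough simply to substitute a cube root.

Sparse tethering should keep overlaps rare, 150 nm particles fit within the focal depth, and your corrections cover uneven illumination and bleed-through. Biotin capture may favour larger particles, but that mainly changes how many you sample at each size. Cy5 quenching in packed RNA could lower the counts, so these are really single-mRNA brightness equivalents. Energy transfer from rhodamine to Cy5 is more troublesome, because it could make loaded particles look smaller, and single-colour controls would not reveal it.

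Keep the formulation, but calibrate size on a small aliquot by tracking freely diffusing particles in the rhodamine channel, obtaining a diffusion radius and in-focus brightness for each sufficiently long track. Use the fitted relationship in place of the square root. In the tethered chambers, record both channels, then bleach Cy5 and reimage rhodamine, so that any recovery shows how much loading has dimmed the lipid signal and lets you correct for it. Neither measurement needs more of the client's RNA.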